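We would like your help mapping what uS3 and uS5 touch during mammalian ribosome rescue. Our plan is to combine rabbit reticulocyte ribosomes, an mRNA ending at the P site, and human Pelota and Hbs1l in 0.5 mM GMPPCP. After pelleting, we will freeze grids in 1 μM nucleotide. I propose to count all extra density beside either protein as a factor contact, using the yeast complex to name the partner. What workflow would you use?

I would identify each feature before counting it, especially where uS3 meets h18 and h34. In your type of sample, that latch can hold density that looks like GMPPCP even after the drop to 1 μM. The evidence is thin, but a wrong label would give you a false uS3 interaction. Yeast would suggest the Hbs1 N-terminal domain, whereas these mammalian maps show neither that contact nor the Hbs1l extension.

Most importantly, inventory all reagents at the highest level they reach, including the 0.5 mM GMPPCP. Trace the connected protein around uS3 and uS5, remembering that Pelota's β3′-β4′ loop reaches into the channel. Then try the nucleotide in any compact density left over.

If you have suitable empty-channel maps, check whether the feature diminishes without GMPPCP while both factors remain, using matched resolution. Collect new data with the nucleotide omitted or replaced only if a central conclusion hangs on it, since omission could cost you the trapped Hbs1l.

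Unless that comparison argues otherwise, report a good GMPPCP fit as a probable reconstitution artifact, mention the assembly concentration, and leave it off your contact map.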